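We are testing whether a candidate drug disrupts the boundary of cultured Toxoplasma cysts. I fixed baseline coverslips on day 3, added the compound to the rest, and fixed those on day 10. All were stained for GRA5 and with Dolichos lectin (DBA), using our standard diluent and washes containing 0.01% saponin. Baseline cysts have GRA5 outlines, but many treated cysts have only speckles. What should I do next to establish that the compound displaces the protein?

Your staining could produce this result without any drug. By day 10, continuous saponin can erase the GRA5 outline from roughly half of cysts, although day-3 cysts mostly withstand it. Age-matched vehicle controls are essential, but they would suffer extraction too, so change the staining as well.

1. Prepare baseline, vehicle, and drug coverslips. Fix for 10 minutes in 4% paraformaldehyde and quench in 0.1 M glycine.
2. For the main readout, permeabilize with 0.01% saponin for only 10 minutes, rinse, and leave detergent out of everything afterward.
3. Stain duplicates with saponin throughout. These will show the baseline walls, which DBA fails to label after the short treatment. Include a 0.2% Triton X-100 set as an extraction control.
4. Choose cysts under transmitted light, verify them with a bradyzoite marker, and calculate the fraction with a GRA5 outline in each group.

Displacement is supported if briefly permeabilized drug samples lose outlines that their vehicle controls retain. Loss confined to continuous saponin points toward extraction. Drug treatment might itself alter detergent sensitivity, so keep both preparations in later repeats.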